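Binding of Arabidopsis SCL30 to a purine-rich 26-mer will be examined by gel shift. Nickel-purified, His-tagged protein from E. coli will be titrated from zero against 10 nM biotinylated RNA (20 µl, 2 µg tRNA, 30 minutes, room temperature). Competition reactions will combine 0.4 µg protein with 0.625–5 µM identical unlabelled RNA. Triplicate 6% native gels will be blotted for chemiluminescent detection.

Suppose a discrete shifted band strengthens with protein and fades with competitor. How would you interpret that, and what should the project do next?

My first question is whether this protein would stick to any short RNA. SR proteins are basic, and an identical competitor would displace the probe whether or not sequence mattered. The tRNA helps me size that up. The probe amounts to roughly 2 ng, so 2 µg of tRNA is a thousandfold mass excess, while the competitor adds only about 0.1–0.85 µg. If binding were indiscriminate, the tRNA would already take most of the protein, and that modest addition should change little. Strong fading would therefore indicate a preference for the 26-mer over tRNA. However, tRNA is folded, so the preference could be for single-stranded RNA generally.

I also wonder whether an E. coli protein is responsible, since Hfq can co-purify on nickel and binds A-rich RNA. With a clean preparation, SCL30 is the likelier source, and an anti-His supershift or mock purification would check this cheaply. Assuming roughly 30–35 kDa, 0.4 µg gives about 0.6 µM protein, so needing micromolar competitor is unsurprising and says little about affinity.

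I would read the result as direct, saturable binding of recombinant SCL30 to this RNA in vitro, with sequence specificity still to be established. Next I would compare the original competitor with purine-to-pyrimidine mutants and an unrelated, unstructured 26-mer over the same range, alongside the supershift. If the variants compete much less well, I would test the motif in plants, using RNA immunoprecipitation and a splicing reporter with the intact or mutated site.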